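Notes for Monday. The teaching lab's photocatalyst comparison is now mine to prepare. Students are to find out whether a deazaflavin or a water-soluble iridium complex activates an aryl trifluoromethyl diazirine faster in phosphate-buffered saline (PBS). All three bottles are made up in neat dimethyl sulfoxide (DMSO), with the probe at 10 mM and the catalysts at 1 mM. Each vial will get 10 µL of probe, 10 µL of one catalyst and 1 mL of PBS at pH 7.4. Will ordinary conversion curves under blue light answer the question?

DMSO next to a deazaflavin makes me want to work out the final composition. I remember that one deazaflavin needs only about five minutes to use up this kind of probe in PBS, while in 1:1 DMSO/water a little survives fifteen. That matters when someone runs a whole screen in half DMSO and reads it as performance in buffer.

My vials will hold 20 µL of DMSO in 1,020 µL, which is about 2%. That deazaflavin converts the probe completely at this level. The buffer is present, the medium is essentially water, and both catalysts will be working where the question says they should. Whatever lies behind the slowdown in half DMSO, I am not creating those conditions.

So the handout can be routine. Students will seal the vials, sparge with argon for 10 minutes, and use the 30 W, 450 nm LED for 1, 2, 5 and 15 minutes. They will measure remaining probe by ¹⁹F NMR with an internal standard and dark control, then compare the curves before completion. I'll use the bottles as they are.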